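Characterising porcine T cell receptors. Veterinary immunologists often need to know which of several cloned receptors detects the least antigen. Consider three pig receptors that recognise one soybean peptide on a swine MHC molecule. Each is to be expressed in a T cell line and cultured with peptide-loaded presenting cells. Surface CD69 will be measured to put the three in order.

CD69 builds up after receptor engagement, so its level reflects both dose and elapsed time. In a transduced line, MR1-reactive receptors about tenfold apart in early sensitivity can match after overnight culture at one dose. For pig peptide receptors, assume that such a match leaves sensitivity unresolved. Titrate the peptide on duplicate plates, reading one at about 4 hours and the other at 20, each with time-matched anti-CD3 wells to check general signalling. Use a time and subsaturating doses at which the curves separate, and rank first the receptor needing the least peptide for equal CD69.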